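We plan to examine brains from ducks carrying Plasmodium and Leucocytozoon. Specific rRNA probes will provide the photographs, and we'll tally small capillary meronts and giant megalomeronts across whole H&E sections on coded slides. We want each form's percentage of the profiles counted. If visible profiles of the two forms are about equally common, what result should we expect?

Proportions in a mixed infection can be skewed when each member must be recognised by its sequence, because the one recognised less efficiently loses share. With two Plasmodium species, for example, probes can pass their controls yet miss meronts, which is why their summed counts need comparing with a genus-wide stain.

That distortion requires hybridization to decide what gets counted. Your tally comes from H&E, where these two forms differ unmistakably in size and structure. A weak probe could spoil a photograph but could not remove a profile from your count.

Expect roughly half each, allowing for sampling. Divide each count by their sum and report the percentages of profiles as planned.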